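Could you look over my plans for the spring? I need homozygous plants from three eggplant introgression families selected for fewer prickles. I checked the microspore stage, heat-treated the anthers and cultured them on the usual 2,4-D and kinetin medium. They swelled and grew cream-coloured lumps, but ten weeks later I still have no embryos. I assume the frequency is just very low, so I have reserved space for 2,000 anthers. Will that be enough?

Hold off on the 2,000. Your lumps sound like callus, and in some genotypes that is all this medium produces. The same anthers may give embryos within a month on a different recipe, so test that first.

Make half-strength MS with vitamins (2.2 g/L), adding 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, with no auxin. Use the whole recipe, since nobody can yet credit the hormone alone. Support for it comes from a narrow set of related plants, so give each of your genotypes three replicates of 15 anthers on both this and your current medium.

Use young donors, and recheck which anther length is richest in vacuolate microspores, starting near 5.5–6 mm. Hold buds at 4 °C for 24 hours, surface-sterilise them and lay the anthers concave side down. Keep them dark at 35 °C for eight days, then shift to 25 °C and a 16-hour day of diffuse light.

Once induction is over, transfer every 15 days to R medium, made with 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. When embryos have cotyledons, put them on the half-strength recipe minus zeatin riboside. You may have seedlings around week six.

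Start looking in week one, and section a few globular structures to see whether they are embryos. Keep separate counts of embryos and callus, ignoring somatic growth at the cut filament. Run regenerants through flow cytometry, expecting mostly haploids. As spontaneous doubling is common, also test markers heterozygous in the donor, accepting doubled haploids below about 5% heterozygosity.

Then book your space using whichever medium works better. Anthers needed equals target embryos divided by normal embryos per plated anther, leaving out albino and malformed ones. If your pilot gave 0.4, then 100 embryos would take 250 anthers and might leave you roughly 40 acclimatised plants.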